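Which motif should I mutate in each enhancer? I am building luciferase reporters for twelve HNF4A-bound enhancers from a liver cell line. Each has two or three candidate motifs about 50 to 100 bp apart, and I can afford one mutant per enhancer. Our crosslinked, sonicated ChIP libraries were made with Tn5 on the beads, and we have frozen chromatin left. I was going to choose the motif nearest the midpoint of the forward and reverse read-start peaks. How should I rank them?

Remake the libraries by ligation before ordering mutants. Your ranking assumes that forward 5′ ends lie left of the bound motif and reverse ends lie right. On-bead tagmentation can mix the two and favor longer inserts, so the midpoint may point to the wrong motif. Neither extra Tn5 nor the 9 bp correction restores the separation.

Repeat the ChIP in replicate with consistently short sonicated fragments. Elute, reverse crosslinks, purify, end-repair, A-tail, ligate adapters with T4 DNA ligase, and index by PCR. Retain short inserts when removing dimers, and sequence paired-end.

Estimate each site as (forward mode + reverse mode)/2. Set a tolerance from replicate agreement and summit-to-motif distances at strong, isolated motifs. Choose a single mutant only where the candidates are farther apart than that tolerance and the summit favors one. Treat the others as unresolved.

The evidence covers few factors and gives no general figure for the added error. If you must use your current reads and their strands are mixed, take fragment-coverage summits and measure their error at isolated motifs first.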